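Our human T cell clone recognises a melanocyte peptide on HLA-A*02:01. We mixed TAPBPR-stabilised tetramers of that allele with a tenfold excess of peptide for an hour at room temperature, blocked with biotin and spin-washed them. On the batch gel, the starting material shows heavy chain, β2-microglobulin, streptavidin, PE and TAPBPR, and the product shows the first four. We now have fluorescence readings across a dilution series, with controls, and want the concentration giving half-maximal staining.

Fit the titration in the ordinary way and report its midpoint.

Fluorescence is background plus a contribution from bound tetramer. That contribution grows with concentration, c, and levels off as receptors fill. Describing the fraction of maximal binding as c^h / (EC50^h + c^h), where h is an empirical slope, gives:

Signal = background + amplitude × c^h / (EC50^h + c^h).

When c equals EC50, the fraction is one half. Estimate the four parameters by nonlinear least squares, making sure that the readings cover both plateaus and that irrelevant-peptide staining stays low.

This reasoning treats the tetramer pipetted as fully loaded. The assumption fails when TAPBPR remains attached, as it does on mouse H-2Dd after an hour with peptide. Fewer sites can then engage receptors, the curve moves to the right, and overnight loading at 4 °C is needed.

HLA-A*02:01, however, can release the chaperone within an hour at room temperature, and the missing TAPBPR band shows that this batch has done so. There is no reason to reload it or adjust the fitted value.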